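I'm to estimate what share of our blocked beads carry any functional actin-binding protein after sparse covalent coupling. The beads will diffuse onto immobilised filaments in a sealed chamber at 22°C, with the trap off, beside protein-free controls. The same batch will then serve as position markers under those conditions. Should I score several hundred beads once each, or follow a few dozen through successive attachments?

These beads offer a lot of surface, and even blocked surfaces can pick up protein by casual contact. Cargo in nuclear import assays similarly clings to cell remnants through washing. In a pulling experiment, that would matter: a bead can bind once and fall silent, probably because force extracts an adsorbed molecule, so counting it overstates the beads fit for measurement.

But with no trap or flow, nothing here applies that load. Nor am I claiming anything about anchors or bond lifetimes. An adsorbed molecule that binds actin belongs in my count as much as a coupled one.

I'll score several hundred beads once each and compare them with the protein-free controls. The larger sample gives the more precise fraction, and I needn't require repeat binding.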